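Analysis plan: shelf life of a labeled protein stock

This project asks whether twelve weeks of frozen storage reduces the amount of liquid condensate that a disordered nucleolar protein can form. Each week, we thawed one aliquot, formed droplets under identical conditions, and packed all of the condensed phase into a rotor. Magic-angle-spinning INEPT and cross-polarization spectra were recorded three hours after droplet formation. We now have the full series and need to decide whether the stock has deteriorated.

The usual comparison of integrals is appropriate. It becomes misleading when the droplets themselves age for weeks, since their remaining liquid protein can give a larger, sharper INEPT signal despite accumulating solid, probably through faster tumbling. Here only the frozen stock grew older. Every droplet sample was three hours old, so that slow change had no time to develop.

We will integrate the same INEPT region in every spectrum, divide by scan count and input protein mass, and express the result relative to week one. We will regress these values on storage time and report the slope with its confidence interval, allowing about 10% variation between sessions. A sustained decline will be read as a lower yield of mobile condensed protein.

Cross-polarization areas will get their own regression. Some signal is acceptable even in week one, because solid can form within hours.

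Reports of the late INEPT rise are mixed across laboratories. The analyst should simply overlay the line shapes to confirm comparable mobility, then proceed without a relaxation correction.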